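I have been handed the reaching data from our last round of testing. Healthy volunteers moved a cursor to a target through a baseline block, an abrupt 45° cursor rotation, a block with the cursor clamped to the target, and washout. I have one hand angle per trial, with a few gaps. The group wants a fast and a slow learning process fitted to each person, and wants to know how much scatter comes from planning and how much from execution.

The usual fit gives each noise a fixed variance, but fast planning noise appears to grow with the fast state's magnitude. Ignoring that could make my execution variance about half again too large and my fast planning variance several times too small, while the mean curve still looks right.

So I will write hand angle as y = cᵀx + v, with x = [x_s, x_f]ᵀ, c = [1, 1]ᵀ and Var(v) = σ²:

```
x_next = Fx + bu + gv + w
Q = Cov(w) = diag(s², s² + κ²x_f²)
```

Here u is the required compensation and b holds the error sensitivities. With diagonal retention matrix A, feedback trials have F = A − bcᵀ and g = (q−1)b. Clamps have F = A, g = qb and u = 0. I will fit q, the anticipated fraction of execution noise, between zero and one.

I can maximize each person's likelihood with a Kalman filter, tracking state mean m and covariance P:

```
S = cᵀPc + σ²;  y ~ N(cᵀm, S)
K = (FPc + gσ²)/S
m_next = Fm + bu + K(y − cᵀm)
P_next = FPFᵀ + Q + σ²ggᵀ − SKKᵀ
```

I will substitute m_f² + P_ff for x_f² and set K = 0 at gaps.

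I need two rivals with κ = 0, one with constant execution variance and one with σ² + λ²(previous error)². AIC may barely separate the models, so my main check uses residuals from each person's noise-free trajectory, rather than filter innovations. I will compute their variance and lag-one autocovariance in 21-trial moving windows, average across people, and process simulations from each model identically. Planning noise persists, raising autocovariance in early learning. Error-dependent execution noise provokes opposite corrections, lowering it, and predicts a variance spike at washout.

The evidence for scaling is modest, so it has to win here. If it does, I will report σ², s², κ, q and trial-averaged fast planning variance, which may include deliberate re-aiming. Finally, I will simulate and refit under each model to gauge precision and bias.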